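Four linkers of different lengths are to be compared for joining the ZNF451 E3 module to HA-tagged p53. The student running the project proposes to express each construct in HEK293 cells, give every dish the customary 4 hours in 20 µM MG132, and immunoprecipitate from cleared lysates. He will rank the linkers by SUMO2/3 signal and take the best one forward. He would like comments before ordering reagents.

The blanket MG132 treatment is the step to reconsider. It is supposed to save conjugates from degradation, yet it reduces the SUMO2/3 signal on a ZNF451-p53 fusion recovered from cleared HEK293 lysate. That could make the weaker linkers hard to distinguish from background.

What proteasome inhibition does here varies from one lab to the next, so he should try one construct with drug and with vehicle first. Each culture should be divided between standard lysis and hot SDS lysis, which captures any conjugates that turn insoluble. After diluting the SDS and immunoprecipitating, he should express SUMO2/3 signal as a ratio to HA signal. The final ranking should use that ratio too, or a linker could win simply by expressing well.

Should MG132 increase the ratio, he can keep it for all four constructs. Should the ratio drop only in standard lysates, he should rank them using hot SDS. If it drops under both conditions or doesn't move, he should rank them without the inhibitor.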